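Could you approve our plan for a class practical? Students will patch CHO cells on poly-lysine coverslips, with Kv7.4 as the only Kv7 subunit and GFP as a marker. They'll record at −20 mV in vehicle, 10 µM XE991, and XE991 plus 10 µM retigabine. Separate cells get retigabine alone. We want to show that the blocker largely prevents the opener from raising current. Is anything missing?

Whenever a demonstration pits a stimulant against a customary dose of inhibitor, I ask how much of the target remains available. A sizeable remainder, multiplied, can undo the inhibition and suggest that the stimulant works elsewhere.

With these drugs, that requires a poorly blocked channel. Those containing Kv7.5 can keep around half their current in 10 µM XE991, and retigabine can take them above where they began. Accounts vary between laboratories, which is why one checks the subunit and looks at the measured inhibition.

Your cells have only Kv7.4. This dose inhibits it by more than 80%, and retigabine barely restores it. The students' first two recordings will already display the depth of block. Keep both drugs at 10 µM and go ahead with the sequence you have.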